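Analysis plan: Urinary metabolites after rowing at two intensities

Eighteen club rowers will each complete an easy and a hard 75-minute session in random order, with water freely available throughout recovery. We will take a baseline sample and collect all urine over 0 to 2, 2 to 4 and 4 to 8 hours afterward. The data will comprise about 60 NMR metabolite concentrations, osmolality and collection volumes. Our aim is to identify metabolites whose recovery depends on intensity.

Raw concentrations will be screened before any division by osmolality. Rowers may drink more after the hard session, and dividing a dilution-independent value by their lower osmolality would create a false intensity effect.

First, we will inspect peak assignments and fits in the most dilute samples and count values below the quantification limit for every session and interval. Broadly unreliable metabolites will be excluded or confined to comparisons where they are measurable. Occasional low readings will be retained and flagged. Nondetects will be censored, with no constant substituted.

Second, we will plot log concentration against log osmolality, both pooled and within groups, because a real rise can flatten the pooled slope. Slopes near one support division. Metabolites with a narrow range and a slope near zero will be documented and analyzed undivided. No cutoff is validated, so decisions will weigh slope uncertainty and assay precision.

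The remainder will be modeled as log(concentration/osmolality). Time courses mirroring 1/osmolality will be reexamined, and intensity effects will be checked against excreted amounts, calculated as concentration times volume over matching intervals.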